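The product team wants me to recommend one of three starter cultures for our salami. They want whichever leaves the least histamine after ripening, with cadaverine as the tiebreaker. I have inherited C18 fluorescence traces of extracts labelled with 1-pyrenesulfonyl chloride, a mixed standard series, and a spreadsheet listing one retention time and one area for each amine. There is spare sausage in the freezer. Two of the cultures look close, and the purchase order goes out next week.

I cannot rank cultures from that spreadsheet yet. With this label, histamine can give three widely spaced peaks, all doubly labelled and all showing excimer fluorescence, whereas linear amines give one each. If the recorded peak's share varies, my ranking could reverse. The last histamine peak also comes just after cadaverine and could inflate my tiebreaker.

Evidence for this pattern is limited, so I will first run histamine alone at several concentrations against a reagent blank. Across the whole gradient, I will accept peaks that grow with concentration and emit near 486 nm when excited at 350 nm. Two may lie well ahead of putrescine, where they could have been discarded as impurities.

Next I need a resolution of at least 1.5 beside cadaverine, even if that means changing the gradient and reinjecting. Then I will total the confirmed histamine areas in every standard and extract.

Sausage may suppress the response, so I will compare spiked and pure calibration slopes, use standard addition before extraction if they differ, and check recovery independently. I will recommend a culture only if its advantage exceeds the scatter between batches.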